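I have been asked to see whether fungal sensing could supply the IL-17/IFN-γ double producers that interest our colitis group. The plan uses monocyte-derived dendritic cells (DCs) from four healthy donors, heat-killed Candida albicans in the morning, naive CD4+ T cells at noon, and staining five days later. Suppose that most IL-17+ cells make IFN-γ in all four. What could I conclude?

I would be letting one population choose its fate while the population guiding it is only partway through its own response. In such a relay, fast signals get a head start on slow ones, and the outcome may reflect that order. Four matching donors wouldn't help, since all would share the schedule.

What is slow here? Dectin-1 triggers IFN-β, which induces integrin β8, which helps release active TGF-β. The integrin peaks around 16 h, so my noon T cells would start without that check on IFN-γ. This probably accounts for the excess of double producers after short priming. I could send the colitis group after a supposedly characteristic Candida response that reverses with longer priming.

All I could write is that DCs primed for about 3 h induced mainly IFN-γ+ TH17 cells, possibly because co-culture preceded TGF-β activation. To say more, I need matched 48 h and unstimulated arms. I'll measure active TGF-β with reporter cells at T-cell addition, since an ELISA on acid-treated medium gives only the total. I'll also give short-primed wells 20 ng/ml active TGF-β1. If that is what they lack, double producers should drop to around a fifth of IL-17+ cells.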